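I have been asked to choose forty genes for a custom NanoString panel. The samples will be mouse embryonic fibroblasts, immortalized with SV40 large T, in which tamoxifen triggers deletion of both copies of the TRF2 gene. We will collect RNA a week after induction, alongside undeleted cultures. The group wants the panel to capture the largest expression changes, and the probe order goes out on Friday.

Most people would save space by crossing off the p53 targets, since large T inhibits p53. That could cost me one of the strongest signals. These cells still have the gene, and enough inhibition to keep them dividing need not hold against days of signaling from uncapped chromosome ends.

I will include Cdkn1a and predict a clear rise. Mdm2 goes in too, probably up, though I am less sure how far. Because Cdkn1a can rise without p53, I want Gdf15 and several other targets to corroborate it. Forty handpicked genes make a poor background for an enrichment test, so I will judge the pathway by their agreement.

Before ordering, I can measure the size of the response by quantitative PCR on any stored deleted and undeleted samples. That is worthwhile because the evidence behind my prediction is narrow and supports only a direction. For the real harvest, I will blot for loss of TRF2 and its partner RAP1 and plate a colony assay. Deleted cells should stop dividing, so any escapers could take over and dilute the counts.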